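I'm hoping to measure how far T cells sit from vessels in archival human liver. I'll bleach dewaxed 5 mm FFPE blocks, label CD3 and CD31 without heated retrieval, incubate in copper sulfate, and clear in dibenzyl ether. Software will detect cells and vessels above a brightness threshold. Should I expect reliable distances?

Blocks falling apart would be the obvious fear, but you're avoiding the heated retrieval that can destroy them. However, your measurement depends on dim objects surviving a cleanup performed after staining. Anything that turns down background at that stage may turn down the objects as well.

Your copper could do this, probably by acting on bound fluorophores. If faint capillaries fall below threshold, each affected cell will be assigned to a more distant vessel, exaggerating its migration.

Treat with copper while the tissue is still unlabeled. After bleaching and washing, use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours, protected from light. Wash in PBS for an hour, another hour, and overnight. Pigment stays subdued through weeks of labeling and clearing.

Not every lab sees the same thing, so pilot matched pieces with and without pretreatment, plus no-primary controls. Using fixed settings, confirm at edge and centre that background falls and both markers keep their background-subtracted brightness.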